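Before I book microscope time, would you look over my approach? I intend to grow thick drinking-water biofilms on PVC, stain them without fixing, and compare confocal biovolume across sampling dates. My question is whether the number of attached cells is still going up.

Save half of every coupon for measuring the cells themselves. Sonicate and scrape it into filtered, dechlorinated tap water, count total and intact cells by flow cytometry, and assay intracellular ATP, all per unit area. Image the remaining half.

Thick films can have hollow-looking clusters and a biovolume that hides rising numbers. The evidence comes from one chloraminated supply, and it leaves open whether dye misses the interiors or matrix falls behind the cells. Your paired halves will show whether the measures diverge in your water. Take your answer from counts and ATP.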